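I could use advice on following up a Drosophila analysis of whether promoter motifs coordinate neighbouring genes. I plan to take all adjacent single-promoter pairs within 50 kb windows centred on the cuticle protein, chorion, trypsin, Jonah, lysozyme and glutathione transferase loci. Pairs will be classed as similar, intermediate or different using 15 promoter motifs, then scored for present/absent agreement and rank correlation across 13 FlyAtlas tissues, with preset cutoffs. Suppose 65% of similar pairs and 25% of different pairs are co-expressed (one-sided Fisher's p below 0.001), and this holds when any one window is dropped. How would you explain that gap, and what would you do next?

The comparison isolates promoter motifs only if similar and different pairs are otherwise alike. Here, the windows are centred on classic tandem gene families. Duplication often copies the promoter together with the coding sequence, untranslated regions and nearby enhancers, so paralogous neighbours tend to share both motifs and tissue expression, whether or not those 15 motifs are responsible. The similar class will therefore be enriched for duplicates, while the different class will contain more unrelated flanking genes.

This imbalance could explain the entire gap. As a rough illustration, suppose duplicates are co-expressed 75% of the time and unrelated neighbours 20%. If duplicates make up 80% of similar pairs and 10% of different pairs, the rates would be 64% and about 26% with no motif effect at all. Dropping one window does not remove the bias, because the remaining windows share the same structure. The small p value likewise establishes an association without identifying its cause.

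The likeliest explanation is thus shared ancestry among tandem duplicates, and the result does not yet show that motifs coordinate neighbours. The next step is to label paralogous pairs using protein similarity and family annotation, then repeat the comparison without them. Few similar pairs may remain, so the analysis should be extended to non-paralogous adjacent pairs across the genome, matched for distance and orientation. A gap that persists there would support a motif contribution and justify promoter mutagenesis. Comparing those pairs with distant genes of equal motif similarity would then show whether being neighbours adds anything.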